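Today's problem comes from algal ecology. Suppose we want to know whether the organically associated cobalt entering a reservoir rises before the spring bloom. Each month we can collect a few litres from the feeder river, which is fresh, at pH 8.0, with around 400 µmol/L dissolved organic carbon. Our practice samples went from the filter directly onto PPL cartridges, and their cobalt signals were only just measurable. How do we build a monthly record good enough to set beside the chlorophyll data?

A trace-metal chemist would stop at the fact that fresh water went onto PPL at pH 8. At that pH most organic ligands carry a charge, so they run out of the bottom of the cartridge and take our cobalt along. A seasonal curve built from the remainder could be mostly analytical noise.

We should load at pH 2. You may object that acid pulls metals off their ligands, so let us do the multiplication. Cobalt yield changes by the carbon yield ratio times the fold change in cobalt per carbon. Protonation makes the first number about four, and the second stays near one. We can expect about four times the cobalt from the same bottle.

That figure has a narrow basis, so before the season starts, we extract replicates at both pH values and compare blank-corrected yields and cobalt/carbon ratios.

Then, every month, we filter and save aliquots for carbon and total cobalt. We bring the remainder to a measured pH of 2 using trace-metal-grade HCl. We wet a one-gram cartridge with methanol, follow with 0.01 M HCl, and slowly feed it a litre, checking that the carbon load stays under about a millimole. Next come two cartridge volumes of 0.01 M HCl and drying under nitrogen. We elute with at least five millilitres of methanol and weigh it to get the volume. An aliquot is dried completely, redissolved in 1 M nitric acid with a rhodium internal standard, and sonicated for ten to fifteen minutes before ICP-MS.

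We also track recovery, which is extracted cobalt over dissolved cobalt loaded. Totals measured with chelating resin need UV digestion first, or they can be three to five times too low.

Now we can plot blank-corrected cobalt per litre alongside chlorophyll. Leave the practice samples off that plot, because the change in procedure would masquerade as a fourfold rise. Label the axis as cobalt extractable by PPL at pH 2, since we have not shown that these are the complexes the algae encounter.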